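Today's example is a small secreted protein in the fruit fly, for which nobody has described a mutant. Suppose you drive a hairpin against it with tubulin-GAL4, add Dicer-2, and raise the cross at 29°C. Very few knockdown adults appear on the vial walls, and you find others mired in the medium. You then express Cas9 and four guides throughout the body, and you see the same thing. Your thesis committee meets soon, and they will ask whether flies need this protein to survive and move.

Make a germline null before you answer them. Cross those guides to nos-GAL4 with UAS-Cas9, and expect a few dozen founders to be enough for several deletions. Sequence two independent alleles that remove essential coding sequence and shift the frame. Then score trans-heterozygotes at 29°C, inverting the vials before eclosion so that immobile adults get counted.

Why bother, when two methods with different off-targets agree? Because there are countless ways to make a fly sick, and most look alike. Your boosted hairpin may do one kind of damage and your guides another, and both sets of flies land in the food. We don't know how often this happens, so you must check your own gene.

If the nulls share the defect, claim a requirement, preferably with rescue. If they are fine, someone will suggest genetic compensation. Test that by putting each reagent into null and wild-type backgrounds. Compensation predicts that the nulls will be spared. If they still fall ill, the reagent is acting through something else, because its target was already gone.

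Until then, tell your committee that the requirement is unconfirmed.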